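With or without calcium and calmodulin, soluble, N-terminally tagged Arabidopsis DEG15 made in E. coli reportedly converts the glyoxysomal malate dehydrogenase precursor (pre-gMDH) to its mature form in vitro, but leaves thiolase and citrate synthase precursors unprocessed. At least one unrelated protease reportedly also cuts pre-gMDH at the correct site. Taking that cut as proof of specific processing of the type 2 peroxisomal targeting signal (PTS2) therefore risks studying the wrong activity.

Some preparations of this recombinant DEG15 digest β-casein, and this general protease activity is the likely explanation for the pre-gMDH cut. However, weak specific activity could give the same pattern if the other precursors are poorly cleavable in the assay. Without a positive control, their failure to mature is inconclusive.

1. By default, test all three precursors, with buffer-only and inactive-enzyme controls. One workable recipe uses 35S-labelled precursors made in reticulocyte lysate and cleared for 20 min at 50,000 × g. Incubate 10 µL substrate with 10 µL enzyme, either in 2 mM Ca2+ plus calmodulin or in 2.5 mM EDTA/EGTA, at 30 °C for 3 h or overnight, then analyse by SDS-PAGE. You will need to choose the enzyme and calmodulin concentrations. If all three give mature-sized products that are absent from the controls, proceed with that batch.

2. Before rejecting a batch that cuts only pre-gMDH, run it beside non-denatured cotyledon extracts from wild-type and deg15 knockout plants. If only the wild-type extract processes the other precursors, the batch is deficient or lacks a plant factor, so try another enzyme source or move to plants. If the wild-type extract fails on a precursor, or the knockout extract cuts it equally, that precursor has no valid positive control, so leave the batch unjudged and move to plants.

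3. A workable route in plants is to express DEG15, with its C-terminal peroxisomal targeting signal (PTS1) intact, in a deg15 knockout and immunoblot for precursor and mature gMDH and thiolase. Full-length DEG15 restores processing of both and serves as the positive control. This requires stable transgenic lines, and a variant's failure is ambiguous unless you can detect its protein.

The warning applies in vitro, where you should also allow for it with other tags, hosts or orthologs. In dark-grown Arabidopsis cotyledons, pre-gMDH processing requires DEG15 and agrees with thiolase processing. Use pre-gMDH as a readout there, but never claim specificity from it alone in vitro.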